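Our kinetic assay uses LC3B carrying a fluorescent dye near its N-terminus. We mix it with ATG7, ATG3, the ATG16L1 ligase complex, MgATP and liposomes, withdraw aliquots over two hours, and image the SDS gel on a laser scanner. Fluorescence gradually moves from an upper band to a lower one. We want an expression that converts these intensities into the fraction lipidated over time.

Pellet each aliquot's liposomes before adding detergent, and count only the pellet's lower band as product. The reason follows from what fluoresces.

Let U be unmodified LC3B, A the soluble AMPylated intermediate made by ATG7, and L lipidated LC3B. All carry the dye, and A can migrate with L. An unfractionated lane then reports

lower / total = (A + L) / (U + A + L),

which is too high by A's share. Productive reactions may consume A, so subtracting a constant is unsafe.

Spinning at roughly 180,000 × g for 30 minutes sediments L and leaves U and A above. Withdraw the supernatant completely, match the two fractions' volumes and load them equally. Then

**fraction lipidated = L / (U + A + L) = lower pellet band / all LC3B bands in both lanes.**

Omitting ATP makes both A and L zero. Omitting ATG3 eliminates only L, so include that control to test the separation.

For kinetics, stop aliquots with excess EDTA before spinning. A's size is not established for this system, so estimate it from the lower supernatant band.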